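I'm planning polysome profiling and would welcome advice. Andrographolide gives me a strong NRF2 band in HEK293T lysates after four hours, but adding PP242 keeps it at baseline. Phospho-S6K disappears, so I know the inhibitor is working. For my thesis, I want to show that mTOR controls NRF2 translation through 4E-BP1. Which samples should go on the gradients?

Hold the gradients until you have run one more blot. Losing phospho-S6K tells you that PP242 reached mTORC1, but leaves open why NRF2 stayed low. Even a protein this unstable need not depend on mTORC1, and your cell line can induce it through Torin1, rapamycin or starvation while failing to with PP242. That observation is thinly supported and not consistent across groups, so try it with andrographolide.

Set up vehicle, PP242, 250 nM Torin1, 20–100 nM rapamycin, and serum and amino acid withdrawal. Split each between four hours of andrographolide and solvent. Probe NRF2, phospho-S6K, phospho-4E-BP1 and a loading control. Take most care over titrating Torin1 and PP242 to equal loss of both phosphorylation signals, since Torin1 is your chemically independent test of the active site.

Subtract unstimulated from stimulated normalized NRF2, then test each difference against the vehicle difference. Should PP242 stand alone, write it up as a likely off-target effect. Reduced polysomes would not overturn that, as they cannot reveal which target was responsible. Should Torin1 also block induction, confirm genetically and then book the centrifuge.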